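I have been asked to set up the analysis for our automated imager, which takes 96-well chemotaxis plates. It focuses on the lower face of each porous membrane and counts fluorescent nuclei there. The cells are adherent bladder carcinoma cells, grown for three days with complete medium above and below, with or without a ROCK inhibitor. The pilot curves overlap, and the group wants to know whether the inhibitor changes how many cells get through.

The standard analysis would compare the exported nuclear counts, but those come from a single focal plane. A cell that passes through a pore, lets go and sinks vanishes from the record. Three days with serum on both sides favors that, and a cytoskeletal drug could change how often it happens. Overlapping curves could conceal different amounts of crossing, so above all I need counts from the reservoirs.

I will keep serum identical between groups and assign separate plates to 24, 48 and 72 hours. At each endpoint I will take the usual membrane image and ease the insert tray off. I will draw off the reservoir medium, spin it down and count the live cells. Then I will fix the reservoir bottoms in 70% ethanol, give them two gentle PBS washes, and count about eight random fields at 100×. Where cells are few or clumped, I will scan the entire bottom.

Each surface total is the mean count per field times the surface area divided by the field area. I need the manufacturer's dimensions here, since 24-well values will not apply. Calling the underside total U and the settled plus floating total D, I will report both, with U + D as estimated crossing and D/(U + D) as the share the imager missed.

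A higher D at equal U would mean that more cells have accumulated past the membrane. A lower U at an equal sum would suggest poorer anchoring. Only if D is negligible in all groups will I rely on the automatic export.

Cells can also multiply or die after arriving, so I will check viability and repeat with mitomycin C titrated to halt division without killing. Any claim about speed needs its own test, such as wound closure. If the pilot reservoirs are gone, those curves describe only cells retained on the membrane.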